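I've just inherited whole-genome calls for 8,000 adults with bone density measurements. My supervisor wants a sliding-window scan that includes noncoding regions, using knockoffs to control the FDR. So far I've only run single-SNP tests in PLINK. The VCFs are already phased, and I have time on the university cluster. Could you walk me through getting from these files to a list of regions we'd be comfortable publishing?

I'd use the KnockoffScreen R package, which was built for this kind of scan. Get chromosome 22 working first to size your cluster jobs.

1. Confirm the genome build and check that phasing retained rare variants. Keep PASS variants with call rates above 95%, using the unphased calls if necessary, and remove gross Hardy-Weinberg failures and low complexity regions. Drop contaminated or sex-mismatched samples.

2. Calculate ancestry components and kinship in PLINK 2. Using --king-cutoff 0.0884 removes second degree and closer relatives. If that loses many people, use a method designed for related samples.

3. Choose one primary skeletal site. Adjust for age, age squared, sex, weight, scanner, sequencing batch and ten components. Inverse normalise the residuals and retain the covariates in the null model. Decide beforehand how to handle osteoporosis treatment.

4. Run your usual GWAS as a baseline. Look for a well behaved QQ plot and signal near established loci such as WNT16.

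5. Generate five knockoffs with recorded seeds, in chunks with about 100 kb of flanking sequence. Multiple copies improve stability and help when discoveries are few. Use the package's sequential regression generator. Phased data make hidden Markov model knockoffs tempting, but when each window is tested on its own, they can exceed the target FDR for both common and rare variants, even with the recommended 50 states.

6. Scan 1, 5 and 10 kb windows with half overlap, combining burden, SKAT and single variant tests. Separate rare from common variants at 1% frequency, and treat originals and knockoffs identically.

7. Pool all chromosomes and filter once at a prespecified 10% FDR. Merge selected windows into loci, remembering that the FDR applies to windows.

8. Check calibration of the generator and tests together on about 100 simulated traits with planted causal variants, because purely null traits miss false hits caused by linkage. Repeat the real scan with a few seeds to flag unstable loci.

9. Inspect carrier counts and reads, condition on known nearby SNPs, and seek replication. UK Biobank is useful, though its heel ultrasound measure differs from DXA.

Expect a modest list at this sample size, mostly known loci. STAARpipeline is a good cross-check, and the better choice if relatedness or functional annotation matters most.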